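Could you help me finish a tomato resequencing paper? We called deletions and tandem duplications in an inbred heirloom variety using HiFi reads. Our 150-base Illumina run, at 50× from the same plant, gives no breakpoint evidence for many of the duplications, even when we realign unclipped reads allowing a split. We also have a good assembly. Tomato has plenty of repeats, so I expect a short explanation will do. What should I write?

A quick sentence blaming repeats would label any distinctive but badly sequenced junction as identical to the reference. In humans, that would misdescribe most unsupported duplications. Those proportions may not hold in tomato, so measure your own.

Assemble each alternative allele from its long reads, with 2 kb flanks, for calls at least 4 kb apart. Demand one correctly sized event, at least three closely matching spanning reads and no residual variants, because consensus mistakes corrupt everything downstream.

Then obtain two numbers. One is the proportion of 150-base breakpoint windows that score better on the reference carrying only that variant than on the original. The other is the count of real Illumina reads crossing the allele's breakpoint without mismatches or indels. Compare that count with supported homozygous duplications, since your plant is inbred.

Write "uninformative junction" for proportions below 0.3, and "likely poor sequencing" for 0.5 or above with scarce perfect reads. If both numbers are high, check software thresholds. Finally, simulate matching reads from your assembly. Poorly sequenced, distinctive junctions should gain support.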